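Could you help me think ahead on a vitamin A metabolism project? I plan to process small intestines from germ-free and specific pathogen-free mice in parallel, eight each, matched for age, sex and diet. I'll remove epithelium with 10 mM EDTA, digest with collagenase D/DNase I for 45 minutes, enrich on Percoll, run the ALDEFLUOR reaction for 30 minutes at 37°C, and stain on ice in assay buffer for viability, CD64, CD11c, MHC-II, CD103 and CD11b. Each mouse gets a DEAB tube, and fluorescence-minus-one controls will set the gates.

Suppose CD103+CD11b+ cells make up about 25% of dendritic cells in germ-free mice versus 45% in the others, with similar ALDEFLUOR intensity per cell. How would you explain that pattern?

Let's follow a dendritic cell out of the lamina propria. It loses its epithelial neighbours in EDTA, spends 45 minutes in collagenase and crosses Percoll. Germ-free intestine is built differently, so might our cell be released less readily there? A general yield difference cancels in a percentage. To move from 45% to 25%, we would need this subset's relative recovery to fall about 2.5-fold in germ-free tissue alone, which is unlikely with parallel processing.

Next, our cell spends 30 minutes at 37°C converting ALDEFLUOR substrate into a trapped fluorescent product. Could it change its markers before the antibodies arrive? It may raise MHC-II or CD11b slightly, but it has already had a longer warm incubation, and both groups get the same treatment. Nearly half the subset would have to leave the gate selectively, whereas these integrins should be fairly stable over half an hour. The cell then waits on ice in assay buffer, which limits efflux, so we still read the activity it had during the reaction, against its own DEAB background.

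We can therefore take the pattern largely at face value. The microbiota most likely supports the differentiation, recruitment or persistence of CD103+CD11b+ cells, while those that develop acquire normal aldehyde dehydrogenase activity from cues present in both groups, particularly dietary vitamin A. We should add counting beads to distinguish fewer double-positive cells from expansion of other subsets. If their number per intestine is also lower, germ-free mice have a smaller pool of these retinoic acid producers, with similar capacity per cell.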